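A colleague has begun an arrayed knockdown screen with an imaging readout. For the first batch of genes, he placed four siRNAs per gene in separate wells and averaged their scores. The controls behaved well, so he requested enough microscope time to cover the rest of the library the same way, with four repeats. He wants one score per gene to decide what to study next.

Combine each gene's siRNAs in one well before scaling up, using equal shares and the same total concentration as one siRNA. This quarters the wells per replicate, and the ranking can be just as reproducible as that from averaged singles.

Two independent runs are enough if they agree. Further repeats preserve the chief error, which is sequence-specific bias. The savings belong in new siRNAs against leading candidates, tested separately, because a consistent pool can still be acting off target.

For counts, take y = log2(count + 1). Standardize against each plate's library wells with z = (y − median)/(1.4826 × median absolute deviation), which assumes mostly inactive genes, and order genes by mean z.

Reports on pooling conflict, so he should use his first batch as a local check. He can rescreen it pooled with equal replication and correlate both versions with averaged independent siRNAs from a second vendor. Neither correlation is likely to be high. Pools should stay unless a bootstrap over genes clearly favors singles.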